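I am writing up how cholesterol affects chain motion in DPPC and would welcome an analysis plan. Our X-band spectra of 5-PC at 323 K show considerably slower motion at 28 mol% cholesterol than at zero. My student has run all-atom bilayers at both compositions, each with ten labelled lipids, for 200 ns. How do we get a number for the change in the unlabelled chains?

Calculate it from the unlabelled molecules themselves. In fluid DPPC simulations, cholesterol can slow this label about twofold while the host segment becomes much more ordered but keeps nearly the same correlation time. Deriving time from order also fails: a cone with fixed diffusion predicts faster relaxation, missing the slower diffusion that offsets confinement.

1. Build unit axes from the cross product of the label's two N–C bonds and that of the host's two C–H bonds at sn-2 carbon 5. A single C–H bond is not equivalent.
2. Compute C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, and confirm that it levels off.
3. Fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².
4. Tabulate S and the effective time wτ1 + (1 − w)τ2 for label and host at each composition, without sharing a conversion factor.
5. Predict your spectra from the trajectories, adding labels until the line shape converges. Ten may be too few.

Other groups' results are mixed, so check the host times with NMR relaxation before generalising.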